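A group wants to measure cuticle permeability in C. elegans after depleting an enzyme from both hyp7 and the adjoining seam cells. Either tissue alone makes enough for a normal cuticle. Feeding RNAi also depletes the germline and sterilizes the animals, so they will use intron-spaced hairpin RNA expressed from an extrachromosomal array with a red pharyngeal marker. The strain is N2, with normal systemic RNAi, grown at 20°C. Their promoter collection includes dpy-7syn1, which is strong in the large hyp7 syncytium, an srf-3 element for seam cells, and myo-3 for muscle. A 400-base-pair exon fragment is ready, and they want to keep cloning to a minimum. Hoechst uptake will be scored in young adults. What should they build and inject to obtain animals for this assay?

Because either tissue alone makes enough enzyme, the phenotype will depend on whichever one is silenced less well. Excellent knockdown in hyp7 could give no Hoechst uptake at all if the seam cells escape.

The tempting build is a single dpy-7syn1 hairpin. The promoter is strong, the seam cells touch hyp7, and N2 has systemic RNAi, so spreading might do the rest. But if those animals came out with normal cuticles despite a good construct, my first suspicion would be that the seam had kept making enzyme.

I think that is a serious risk, though labs have had mixed results on whether hairpin silencing stays local or spreads to neighbouring tissue. Responding to ingested RNA doesn't mean that a hairpin transcribed in hyp7 will be exported in useful amounts. Much of it may be processed locally, and the amplified small RNAs that do most of the silencing largely stay in the cell that makes them. Seam daughters do fuse with hyp7, but that delivers their contents to the syncytium and does nothing to silence the cells left behind. Saving one cloning step could therefore leave the group with an uninterpretable negative.

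Spread to the germline worries me less. Export should be limited, repetitive arrays are usually silenced there, and establishing a line selects for fertile carriers. Array loss in some seam cells will probably lower penetrance, since a red pharynx doesn't guarantee epidermal inheritance, but scoring enough animals should accommodate that. The myo-3 promoter adds nothing useful, as it would rely on spreading to reach both targets.

I would build two plasmids carrying the same intron-spaced hairpin of the 400-base-pair fragment, one driven by dpy-7syn1 and one by the srf-3 element, with a minimal promoter if that element lacks one. They should inject both together with the red marker into N2 and score red young adults against their non-red siblings. My two precautions would be to use three independent lines and, before believing a negative result, to check transcript loss in both tissues by in situ hybridization. I am fairly confident that the second plasmid is worth the work, though less sure how complete the depletion will be.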